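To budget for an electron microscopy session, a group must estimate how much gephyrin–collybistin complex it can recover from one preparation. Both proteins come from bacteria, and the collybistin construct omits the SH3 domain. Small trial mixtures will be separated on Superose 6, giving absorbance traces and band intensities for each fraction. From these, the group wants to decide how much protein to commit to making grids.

Start with what reaches the collector. The column separates released collybistin from gephyrin, so, neglecting rebinding, recovered complex is C = C₀ exp(−kt), where C₀ is the amount loaded, k the dissociation rate constant and t the run time. If little forms or it decays quickly, scaling up multiplies almost nothing.

Isolated gephyrin trimers in plain buffer fall in this category, even with SH3-free collybistin. Durable assembly, apparently exceeding 5 MDa, takes higher gephyrin oligomers or brain lipids, and is most abundant with both. Yield therefore depends on the peak pooled.

It follows that the roughly 1.2 MDa fraction must be saved separately. Test it and the trimers with and without detergent-solubilized brain lipid, holding proteins and lipid near 17 µM each.

Since staining is approximately proportional to amount, each protein's assembled share is f = V/(V + G + B), using its intensities in the void, free gephyrin and free collybistin fractions. Subtract its share when run alone with the same micelles. For the best mixture, the required input is at least the desired amount divided by this corrected share. Recheck at full scale, since void elution establishes neither particle mass nor stoichiometry.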